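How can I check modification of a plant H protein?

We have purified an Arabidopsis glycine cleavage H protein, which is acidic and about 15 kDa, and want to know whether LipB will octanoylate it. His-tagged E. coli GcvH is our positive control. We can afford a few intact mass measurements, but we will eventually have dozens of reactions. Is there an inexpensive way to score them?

The usual advice is to skip SDS-PAGE because 126 Da is too little to see, but that assumes small acidic proteins migrate according to mass. Your E. coli control runs visibly faster when octanoylated, separating better on 12% SDS gels than on 12% native gels. Quench it in SDS loading buffer, run it beside apo protein, and score the lower band as product.

Your plant protein may behave differently. Spend the mass measurements on verifying modified and unmodified standards, run those separately and mixed on both gel types, and use whichever resolves them.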